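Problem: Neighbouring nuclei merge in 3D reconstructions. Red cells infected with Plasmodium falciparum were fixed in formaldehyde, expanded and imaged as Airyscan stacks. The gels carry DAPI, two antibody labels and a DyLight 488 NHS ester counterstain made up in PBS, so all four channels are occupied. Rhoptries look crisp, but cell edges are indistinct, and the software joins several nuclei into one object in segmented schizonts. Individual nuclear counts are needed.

Likely cause: The diluent determines what this counterstain shows. Plain PBS seems sensible because bovine serum albumin (BSA) offers competing amines, but it favours protein-dense organelles. With BSA present, the dye outlines the red cell membrane, parasite plasma membrane and nuclear envelope.

Remedy: Stain another blocked gel piece with 10 µg/mL dye in 3% BSA/PBS, alongside DAPI and the secondary antibodies, for 2.5 hours at room temperature in the dark. The BSA must be in the dye solution, since blocking alone leaves the pattern unchanged. Wash three times for 10 minutes in PBS with Tween-20, re-expand in water and image at 0.2–0.3 µm steps. Calculate DAPI minus NHS to deepen the gaps between neighbours, then generate surfaces with an automatic threshold.

Check: The evidence is limited and the mechanism unknown, so the outlines should not be called lipid-specific. Try both diluents on pieces of one gel, looking for nuclear rims in single slices regardless of overall brightness. Inspect the surfaces for merges, splits and eroded interiors, and label every image with its diluent.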